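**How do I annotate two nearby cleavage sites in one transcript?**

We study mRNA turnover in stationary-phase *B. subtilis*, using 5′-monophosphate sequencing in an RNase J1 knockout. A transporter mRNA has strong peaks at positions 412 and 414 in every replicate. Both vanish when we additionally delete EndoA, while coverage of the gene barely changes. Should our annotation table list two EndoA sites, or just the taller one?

List one provisional site, between 409 and 410. Probably neither peak marks a bond that EndoA broke.

EndoA products begin with a hydroxyl, which your protocol cannot capture. They turn up in your knockout because something, still unidentified, clips off two nucleotides and leaves a monophosphate. A fragment born at 410 is therefore first seen at 412, and another round takes it to 414. Choosing the taller peak would put you off by two or four nucleotides.

Look for the EndoA recognition motif around the proposed cut, then inspect position 415, the sixth base of the original fragment. A pyrimidine there is associated with just this pair of shifts, although that is only supporting evidence.

For a direct test, make a kinase-treated library or use cDNA circularization, either of which should reveal 410. You can also map 3′ ends from dephosphorylated RNA in a mutant missing all four known 3′ exonucleases. A single upstream end at 409 would support one cleavage followed by trimming.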